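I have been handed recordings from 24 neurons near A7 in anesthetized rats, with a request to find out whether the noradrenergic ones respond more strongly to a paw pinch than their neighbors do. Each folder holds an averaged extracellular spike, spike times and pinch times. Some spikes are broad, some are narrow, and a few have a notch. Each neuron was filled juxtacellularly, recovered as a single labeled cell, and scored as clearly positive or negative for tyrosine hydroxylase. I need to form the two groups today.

The natural first move is to group the cells by their staining and compare the pinch responses. Is there any reason to do more?

Grouping becomes difficult when identity has to be inferred from the spike. Noradrenergic cells can lack a notch, and an ordinary spike can be just as wide as theirs. If I had only waveforms and marked sites, I would divide onset-to-trough time by onset-to-zero-crossing time, treat values above about 1.7 as candidates, and check where they lay.

Here, though, the very neuron that was recorded was also filled and stained. At this location, tyrosine hydroxylase in the cell itself is much stronger evidence than anything its waveform could offer. Widths and notches play no part in the assignment, so they cannot distort it.

I will use the staining as scored. For each cell, I will subtract baseline firing rate from the rate after the pinch, keeping the windows the same throughout. Then I will compare positive and negative cells, allowing for those that came from the same rat.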